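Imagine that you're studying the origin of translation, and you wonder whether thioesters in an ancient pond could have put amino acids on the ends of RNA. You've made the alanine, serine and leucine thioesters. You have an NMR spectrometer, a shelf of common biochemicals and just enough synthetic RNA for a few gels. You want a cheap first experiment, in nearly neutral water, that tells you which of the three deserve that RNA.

What goes in the tube? Most of you will reach for AMP. It dissolves well, and it has a base, a sugar and a phosphate, just like RNA. But count the charges. The phosphate on RNA's last residue is a diester, with one charge. AMP's is a monoester, which can carry two. AMP reacts far more poorly, and we think that's because the extra charge raises the diol's pKa. ADP and ATP have the same trouble. Choose any of them and you may reject chemistry that works.

So take plain adenosine, which reacts about as well as a diester. Won't its primary alcohol steal the amino acid? Under these conditions, hardly at all, so leave it unprotected. And don't simplify down to glycerol, which doesn't react.

First, mix roughly 20 millimolar adenosine with 200 millimolar thioester in half-molar to one-molar MES, at pH 6.5 and room temperature. If it won't dissolve, go down to 2 millimolar adenosine. Leave the thioester's amine free, because acylating it stops the reaction.

Second, take proton spectra for at least a day. Add the H1′ integrals for the 2′-ester, 3′-ester and bis-ester, and divide by the total for every nucleoside species. For alanine, expect a fifth to a quarter. Going to pH 8 or 9 buys speed but costs yield, selectivity and stability.

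Third, try the 2′-deoxy and 2′,3′-dideoxy nucleosides. Both should stay almost untouched. Set up an AMP tube too, because labs have had mixed results and you should see the penalty for yourself.

Fourth, take your winners to labelled RNA paired with its complement. A single strand also reacts at internal 2′-hydroxyls, which inflates your answer. Close rankings may shuffle here, and overhangs or catalytic folds will shift yields.

Finally, run cold denaturing gels near pH 5 so the esters survive. Include a duplex whose labelled strand ends in a 3′-phosphate. That lane should show almost no product.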